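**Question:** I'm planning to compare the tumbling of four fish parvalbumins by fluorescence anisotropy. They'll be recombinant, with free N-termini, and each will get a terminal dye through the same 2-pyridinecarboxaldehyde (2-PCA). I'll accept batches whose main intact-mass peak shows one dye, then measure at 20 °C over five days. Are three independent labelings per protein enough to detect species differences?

**Best answer:** Before counting replicates, look at your acceptance test, which assumes that the preparation can make only one kind of product. Reactive conditions often make relatives of that product too, and make them again in every repeat. RNA analysts face this when they digest transfer RNA: certain modified building blocks emerge partly in a heavier form, probably created during cutting, although the digest looks complete.

Your unrecognized relative would be parvalbumin with one dye somewhere else. You'd overcount the terminal conjugate, and because dye mobility depends on its surroundings, you could report a labeling difference as a species difference.

I can't say that parvalbumins will do this, as the evidence is narrow. But 2-PCAs can bind durably at sites that are neither terminal nor lysine, so a one-dye peak doesn't locate the dye. Selectivity and lifetime both belong to the particular protein–reagent combination.

Test a couple of 2-PCAs and a triazolecarbaldehyde, carrying your actual dye, on all four proteins. After a day's cold dialysis, look for double labels and masses 18 Da above the expected product, which can accompany off-target attachment. Map suspect conjugates by tandem mass spectrometry, and follow dye loss under dialysis for five days at 20 °C. Start your replicates with a shared reagent only if all four pass.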